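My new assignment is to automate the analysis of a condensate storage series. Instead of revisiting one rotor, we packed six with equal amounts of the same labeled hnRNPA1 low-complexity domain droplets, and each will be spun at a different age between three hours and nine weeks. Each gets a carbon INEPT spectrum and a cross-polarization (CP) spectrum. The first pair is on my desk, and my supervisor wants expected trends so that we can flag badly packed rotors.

A quick rule that INEPT must fall with age could reject perfectly good rotors. Older droplets can give stronger, sharper INEPT lines despite holding more solid, probably because their remaining liquid protein tumbles faster and loses less signal during transfer. I will therefore draw separate expectations. CP may be present at three hours and eventually flatten, while INEPT may dip and then rise even beyond that plateau. Laboratories disagree on how general this is, so I will check linewidths and both proton and carbon T2 before blaming the packing.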